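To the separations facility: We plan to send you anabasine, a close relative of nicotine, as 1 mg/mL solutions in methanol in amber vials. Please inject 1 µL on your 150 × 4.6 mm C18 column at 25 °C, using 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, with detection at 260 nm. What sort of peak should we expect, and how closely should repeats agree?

Thanks for the details. Your compound will be retained mainly by a dilute additive, yet it arrives in a strong solvent containing none of it. Such a separation may be sensitive to conditions immediately around the sample, in which case comparing the injection with the whole column's volume gives false comfort.

Here the additive is hexafluorophosphate and the solvent is methanol. Nicotine under these conditions can give distorted peaks that change with each injection, although 1 µL is below 0.1% of the void volume. Nobody has established why. For anabasine I can only suspect the same, but I wouldn't promise matching repeats, and a shoulder could make you doubt perfectly good material.

I suggest starting with 20 mM salt in the aqueous component, where nicotine tolerates that microlitre, and accepting a later peak. Please supply the samples in mobile phase if you can. If both methanol and 5 mM must stay, we should inject 0.5 µL, which steadies nicotine. Before running the set, we'll overlay six injections of your strongest sample in its final solvent. If the change suits anabasine too, the widths and tailing should match, with no shoulders coming and going.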